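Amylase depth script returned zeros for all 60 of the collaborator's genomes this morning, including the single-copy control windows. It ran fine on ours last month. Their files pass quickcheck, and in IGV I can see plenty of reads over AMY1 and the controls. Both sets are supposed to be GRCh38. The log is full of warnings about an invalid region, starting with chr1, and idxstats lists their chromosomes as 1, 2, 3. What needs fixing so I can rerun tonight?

The chromosome names don't match. Your script asks for chr1, their files call it 1, and the failed lookups are being reported as zero depth. IGV translates between the two automatically, which is why the reads look fine there.

First confirm the build with `samtools view -H sample.bam | grep '^@SQ' | head -1`, since names without the prefix are also common in GRCh37. Chromosome 1 is 248,956,422 bases long in GRCh38 and 249,250,621 in GRCh37.

If it's GRCh38, leave the BAMs alone and run `sed 's/^chr//' regions.bed > regions.nochr.bed` on both your amylase and control windows. Change any regions hardcoded in the script too, and make sure any FASTA or GC table uses matching names. If it's GRCh37, you'll need windows designed for that build or a realignment, because liftover is unreliable across the amylase repeats.

Test one genome before launching all 60. The warnings should disappear and the controls should sit near the genome's average depth. If the controls recover but AMY1 stays low, check for a mapping quality filter, since many reads there have MAPQ 0.

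While you're editing, make the script stop on an unknown chromosome or zero control depth, so the next mismatch fails immediately.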